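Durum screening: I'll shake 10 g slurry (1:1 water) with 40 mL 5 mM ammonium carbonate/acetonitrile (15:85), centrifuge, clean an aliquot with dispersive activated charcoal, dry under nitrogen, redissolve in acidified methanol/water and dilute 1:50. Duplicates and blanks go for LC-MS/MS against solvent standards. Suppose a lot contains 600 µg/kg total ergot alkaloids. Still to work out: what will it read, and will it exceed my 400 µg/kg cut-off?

Let's follow the alkaloids from the grain. Our 10 g of slurry contains 5 g of durum, so at 600 µg/kg we start with 3 µg. Mildly alkaline acetonitrile keeps the alkaloids largely uncharged and extracts them well. We should leave little in the pellet and have roughly 65 ng/mL in about 45 mL of liquid. To stay above the cut-off, we need two thirds of that to survive the whole procedure.

Next we add charcoal. Ergot alkaloids share a largely flat ergoline skeleton containing an aromatic indole, which is just the kind of structure that activated carbon binds strongly. We have only tens of nanograms per mL facing milligrams of sorbent with an enormous surface area. Acetonitrile and co-extracted pigments will compete somewhat, but we can't expect them to keep two thirds in solution. Most of the alkaloid is likely to bind, and we then discard it with the charcoal, since there is no elution step.

What remains goes through drying and redissolving. We may lose a little on the glass or convert some to epimers, but these compounds aren't volatile, acidified methanol/water dissolves them, and summing both epimers covers the conversion. The fiftyfold dilution should also keep ion suppression modest. These effects are small beside the adsorption. Our solvent standards never meet the charcoal, the blanks have nothing to lose, and the duplicates lose the same fraction, so everything can look fine.

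We should expect a reading well below 400 µg/kg, plausibly under 100 or even below quantification, so the lot would falsely pass. The exact figure depends on the charcoal's grade and dose. We should replace it with PSA or Z-Sep/C18, or try simply diluting the crude extract, and confirm recovery with durum spiked before extraction before we clear any lots.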